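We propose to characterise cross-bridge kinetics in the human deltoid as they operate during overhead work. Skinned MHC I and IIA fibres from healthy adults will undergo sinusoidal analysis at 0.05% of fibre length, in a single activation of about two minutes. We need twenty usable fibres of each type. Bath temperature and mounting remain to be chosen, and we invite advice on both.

The open choices are likely to be settled by what this material is said to tolerate. Be careful with that, because a reported tolerance carries with it the unstated details of the apparatus on which it was found. Borrow it for a gentler assay and you may guard against losses that never come.

You will read that fast fibres fail above 25°C and slow ones above 30°C. That damage probably owes much to gripping and length changes. With your small oscillations, accepting those ceilings could sacrifice physiological relevance for nothing.

I recommend proposing 37°C. In vastus lateralis, both types withstand roughly three minutes of maximal activation at that temperature, and only about one in twenty is rejected. This applies when clips sit on glutaraldehyde-fixed ends, the solutions regenerate ATP and contain dithiothreitol, and each fibre is first activated at 15°C, relaxed, reset to 2.65 µm and warmed over 1–2 minutes. Specify all of it. I suspect that deltoid will behave similarly, but include a pilot, rejecting poor fits and tension losses over 10%. Provisionally budget 23 fibres per type, and revise that from the pilot.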